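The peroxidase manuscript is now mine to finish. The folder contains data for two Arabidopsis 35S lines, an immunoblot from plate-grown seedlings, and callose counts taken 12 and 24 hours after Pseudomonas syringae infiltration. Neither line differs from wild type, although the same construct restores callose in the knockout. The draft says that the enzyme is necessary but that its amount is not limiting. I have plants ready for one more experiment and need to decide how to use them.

A folder like this comes about when expression is checked during line selection and the phenotype is measured later, in different tissue. The seedling blot could overstate or understate what those infected leaves contained. Within about a day of infiltration, 35S output may sink, stay constant or grow. The evidence for sinking is slim, and why labs differ is unresolved, so I must measure our construct.

1. I will use wild type and both lines, adding the knockout and rescued plants. Each gets an untreated baseline and mock infiltrations matched to every harvest.
2. I will collect infiltrated leaves at 12 and 24 hours, plus 17 hours to cover the 14 to 20 hour window when a decline may show. I cannot treat 12 hours as safe, since nobody knows when changes begin.
3. I will split each leaf between callose staining and extraction. Distant leaves need their own assays only if we make claims about them.
4. I will quantify RNA and protein, since synthesis and turnover could both shift. The primers and antibody must detect native and transgenic peroxidase alike. My references must prove stable under infection, and another 35S reporter will not do.
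5. At each time I will calculate retention, which is the infected transgenic level divided by the mock transgenic level.
6. I will then calculate overexpression, which is the infected transgenic level divided by the infected wild-type level. The draft rests on this number. Native induction can swallow even a fivefold transcript advantage while the transgene runs normally.

The rescue does not settle the matter, because a reduced amount of enzyme can still complement a knockout. If protein remains well above infected wild type and callose is unchanged, I can keep "not limiting" for those leaves and times. Otherwise, I will write that we could not test the effect of extra enzyme.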